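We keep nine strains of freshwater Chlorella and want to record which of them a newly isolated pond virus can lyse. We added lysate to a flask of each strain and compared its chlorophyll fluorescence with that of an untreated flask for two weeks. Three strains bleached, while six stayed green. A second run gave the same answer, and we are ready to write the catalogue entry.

Listing three hosts could undercount them. A flask reading arises from a strain, a virus and an assay format together. Repeating the flasks holds format fixed, so its effect stays invisible. To expose it, change the format: spot the same lysate on all nine strains embedded in 0.15% agarose, alongside fresh flasks, and read clearing after seven days. Plates can reveal lysis that liquid misses, and occasionally the reverse happens, so report each separately. The evidence comes from Ostreococcus, and this pairing checks whether it holds for your Chlorella.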